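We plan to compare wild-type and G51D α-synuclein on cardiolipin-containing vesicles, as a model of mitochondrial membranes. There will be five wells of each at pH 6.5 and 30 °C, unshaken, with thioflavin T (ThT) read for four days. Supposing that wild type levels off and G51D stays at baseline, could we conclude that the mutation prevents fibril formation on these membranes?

You would be judging a mutant within a period that suits the normal protein. Anything that starts late looks just like something that never starts, for as long as its lag lasts. Parasitologists meet this with Toxoplasma defective in mitochondrial DNA repair: under the drug atovaquone, survivors grow too slowly to clear visible patches in host cells within the usual week, and get counted as dead.

Your baseline trace could be such an empty well, in which case you would publish a delay as an inability. On vesicles of another lipid, DMPS, G51D can stay flat for about 200 h, yet be 50 or more times brighter than wild type by 400 h. Nobody knows why, and whether cardiolipin allows the same is only a suspicion.

Four days would therefore support only "no rise detected by 96 h". To go further, run a long pilot in foil-sealed plates with 0.01% sodium azide. Program 600 h and record at least 400 h, keeping the wild-type plateau below 1% of the detector range. Examine spare wells by circular dichroism and electron microscopy at 200, 400 and 600 h, since structure can change under a steady ThT signal. Let the mutant's last transition set the length of later runs, or, if none appears, report it as undetected by 600 h.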